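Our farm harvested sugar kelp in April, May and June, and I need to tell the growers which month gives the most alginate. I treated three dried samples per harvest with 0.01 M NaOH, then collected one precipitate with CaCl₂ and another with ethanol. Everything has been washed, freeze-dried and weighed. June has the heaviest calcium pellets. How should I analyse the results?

Measure the sugars in both precipitates before ranking the months. Dilute alkali can give calcium pellets with more fucose than mannuronic acid, weighing several times their alginate content, and calcium can leave alginate dissolved. The gap is too poorly characterised for a fixed correction.

Hydrolyse subsamples, including known alginate to establish recovery, and quantify fucose and both uronic acids by anion-exchange chromatography. Multiply each precipitate's mass by its recovery-corrected mannuronic plus guluronic fraction and by 0.907, then divide by dry kelp mass. Compare those yields, remembering that this extraction leaves most alginate behind.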